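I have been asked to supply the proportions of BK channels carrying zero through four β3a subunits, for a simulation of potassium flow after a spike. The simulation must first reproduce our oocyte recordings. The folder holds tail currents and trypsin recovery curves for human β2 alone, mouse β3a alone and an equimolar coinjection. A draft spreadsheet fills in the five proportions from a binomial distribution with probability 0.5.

I cannot trust that 0.5. Under competition β2 dominates, however well β3a expresses alone, so the spreadsheet would exaggerate slow tails. I need 4-, 8-, 12- and 24-fold β3a excesses, with matched controls, stocks and oocytes. For excess R, my effective β2 fraction is p = s/(s + R). I will fit one β2 advantage, s, across all recovery curves, separately for mixing and segregation. Only if random mixing fits better throughout will I calculate the five binomial proportions, using 1 − p as the β3a probability.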